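In asynchronous human cells, six hours of p97 inhibition with 5 µM CB5083 reduces DNA synthesis while leaving the DNA profile looking normal. The drug also strongly delays S-phase progression. This matters when you measure chromatin-bound replisome proteins such as CDC45. If the profile is your only cell-cycle control, you will conclude that cells are cycling normally and risk attributing all retained CDC45 to failed unloading. The inhibitor does raise chromatin-bound CDC45 and ubiquitylated MCM7, as failed unloading predicts, but stalled forks probably contribute to the retained CDC45.

The profile may stay unchanged because every phase slows together, although blocking mainly DNA synthesis and mitotic entry could also explain it. Either way, you need to measure activity and movement.

Pulse treated and vehicle cells with 10 µM EdU for the last 20 minutes, then compare EdU intensity per S-phase cell and the fraction positive for phospho-histone H3. Expect both to fall. To measure how far cells advance, run a pulse-chase in separate dishes, for example as follows.

1. Label with 10 µM EdU for 20–30 minutes, wash, and add inhibitor or vehicle.
2. Harvest at time zero, at your assay's endpoint, and when vehicle cells finish S phase, around eight hours.
3. For undivided EdU-positive cells, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak), and compare its increase between conditions.

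Expect treated cells to linger in early to mid S phase while controls finish. With other doses, exposure times or p97 inhibitors, include the final EdU pulse and mitotic count, and run the chase if either falls. If both are normal, along with the profile, excess CDC45 in G2 supports failed unloading.

A DNA profile alone is still enough when you only need DNA content at harvest or are following a synchronized population through S phase. A visible shift also demonstrates disturbed cycling, as with the Cullin inhibitor MLN4924.

To study unloading without the drop in synthesis, deplete LRR1 or UBXN7 with 50 nM siRNA for 72 hours. In U2OS cells, either depletion retains CDC45 in G2 without reducing EdU incorporation, though UBXN7 depletion gives weaker retention than the inhibitor. Whenever you do inhibit p97 for hours, label cells with EdU before adding the drug and measure how far they advance before interpreting retained CDC45.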